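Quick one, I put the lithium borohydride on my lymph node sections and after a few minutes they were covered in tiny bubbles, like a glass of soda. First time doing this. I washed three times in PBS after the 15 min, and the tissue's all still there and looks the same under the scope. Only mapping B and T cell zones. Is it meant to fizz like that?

Yes, it's meant to fizz. Lithium borohydride reacts with water to release hydrogen, and a coating of tiny bubbles is a normal sign that the solution is active. Your 15 minutes and three PBS washes are standard, and with the tissue intact, you can carry on.

Before adding the next antibodies, take a quick fluorescence image at the previous round's exposure to confirm the old signal has gone. If by "looks the same" you mean the staining is still bright, repeat with a fresh 1 mg/mL solution. Some dyes, notably Alexa Fluor 594, resist this treatment. DAPI or Hoechst should remain, which lets you align the rounds, and a faint trace of old signal is unlikely to matter for mapping B and T cell zones.

For later rounds, make the solution shortly before use and check that no bubbles remain on the tissue after washing, since they can leave unstained spots. Because hydrogen is flammable, work in a fume hood, leave the solution tube loosely capped, and keep the powder dry and tightly sealed.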